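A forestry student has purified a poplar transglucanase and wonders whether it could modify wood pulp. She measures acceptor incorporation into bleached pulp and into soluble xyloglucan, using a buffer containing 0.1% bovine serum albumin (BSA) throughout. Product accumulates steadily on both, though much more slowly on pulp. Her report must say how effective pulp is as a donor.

Question 1. Most people would first divide the pulp rate by the xyloglucan rate. Why might that mislead?

With little BSA present, pulp activity can be greatly underestimated, probably because fibres bind the enzyme and restrict which chains it reaches. Dissolved xyloglucan imposes no such handicap. Steady accumulation does not rule this out.

Question 2. Which experiment should come before the ratio?

She should assay each donor with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, fixing the loading at 20 µl per 20 mg of pulp. A gain restricted to pulp implicates its surface. She should then report the ratio at the lowest concentration giving nearly full pulp activity. This may be around 3%, although that guide rests on a single enzyme.

Question 3. How can she tell whether pulp holds the enzyme?

At each concentration, she incubates enzyme with humidified pulp overnight, omitting acceptor. After six hours of elution, she assays the liquid on xyloglucan and divides by an identically processed pulp-free control. A fraction that grows with BSA supports adsorption.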